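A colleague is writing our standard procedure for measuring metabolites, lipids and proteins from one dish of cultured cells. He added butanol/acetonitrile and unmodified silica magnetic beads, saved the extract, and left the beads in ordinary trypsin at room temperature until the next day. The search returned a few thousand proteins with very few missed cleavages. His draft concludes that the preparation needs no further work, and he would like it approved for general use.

Approving this draft would mistake well-cut peptides for a well-recovered proteome. Missed cleavages are counted only among recovered peptides, so the digest with the fewest can also find the fewest proteins. For protein aggregated this way, heat-stable rapid trypsin at 60 °C should identify roughly a quarter more. Aggregates may stay closed to the enzyme without heat or denaturant, although that explanation is untested.

The procedure should read as follows.

1. Extract the cells with 420 µL of cold 3:1 n-butanol:acetonitrile. Add 80 µL of aqueous beads at 10:1 beads:protein. Both 400 and 700 nm beads suit proteomics, but 400 nm is preferable for metabolites.
2. Sonicate cold for five minutes, stand on ice for five, and save the supernatant using a magnet.
3. Take up beads bearing 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
4. Add rapid trypsin at 1:10 enzyme:protein and mix at 1,000 rpm for 40 minutes at 60 °C. This is the decisive change. Using 1:25 for 60 minutes saves enzyme at little cost, and there is no need to go longer. Ordinary trypsin cannot be assumed to tolerate this temperature.
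5. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Before approval, he should run about four replicates of each version at equal protein input. He should rank them on protein and peptide identifications, sequence coverage and quantitative reproducibility, and only then consult missed cleavages. The check matters because the evidence is slim and supports only the complete protocol. Overnight digestion at 37 °C or another bead chemistry would need its own comparison.

Users who value proteome or lipid depth above all can instead extract with methyl-tert-butyl ether, dissolve the pellet in 8 M urea, dilute to 1 M and digest overnight. They should expect more handling and noisier metabolite measurements.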